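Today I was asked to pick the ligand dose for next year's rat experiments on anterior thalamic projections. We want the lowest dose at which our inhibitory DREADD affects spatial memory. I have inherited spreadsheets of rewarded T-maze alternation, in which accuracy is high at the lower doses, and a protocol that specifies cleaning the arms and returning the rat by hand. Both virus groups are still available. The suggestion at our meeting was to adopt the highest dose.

I should add a pretrained rotated-maze condition before recommending any dose. Those high scores could mean that low doses do nothing, or that impaired rats are getting by on the arms' visual and tactile differences, which cleaning cannot remove. If they are compensating, I would commit us to more ligand than we need. Handling already discourages body-turn strategies, so my reason for rotating is to stop the apparatus itself from signaling the answer.

I need a symmetrical four-arm maze that swivels. After each sample I will move it through 90° or 180°, with angle and direction balanced and unpredictable. The start stays at room south, north gets blocked, and food goes across the room from the sampled location. The rats get at least four drug-free sessions of this first.

Then I will counterbalance vehicle and candidate doses across both tasks and virus groups, matching delays and handling. I want the lowest dose with a convincing virus-by-drug interaction while controls remain well above chance. The evidence for better sensitivity is thin, so keeping both tasks lets me check it here.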